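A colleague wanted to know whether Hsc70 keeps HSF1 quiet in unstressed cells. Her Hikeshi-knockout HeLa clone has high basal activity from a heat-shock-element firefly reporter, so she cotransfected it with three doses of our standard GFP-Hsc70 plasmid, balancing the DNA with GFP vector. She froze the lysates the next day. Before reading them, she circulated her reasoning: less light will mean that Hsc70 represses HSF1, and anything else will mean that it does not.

This design may well give more light even if Hsc70 is a repressor. Hikeshi carries Hsc70 into the nucleus, where most HSF1 resides, and overexpression does not replace that transport. Her added chaperone will remain largely cytoplasmic, beside its unstable client, firefly luciferase. Prolonging that enzyme's life would raise the signal without any change in transcription.

The essential correction is to repeat the titration with Hsc70 bearing a classical nuclear localization signal, which enters through importin-α/β. She should keep the untargeted version and add an export-tagged one as compartment controls, image all three, and restore Hikeshi in separate wells.

At each dose, she should divide the reporter signal by that of the same luciferase expressed constitutively in parallel wells. To test stabilization, she can give constitutive wells 25 μg/ml cycloheximide for two hours and compare treated-to-untreated ratios with and without Hsc70. That check matters because stabilization remains an unproven explanation for the rise. She can claim repression when both luminescence and endogenous HSPA1A, DNAJB1 and HSPH1 transcripts fall.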